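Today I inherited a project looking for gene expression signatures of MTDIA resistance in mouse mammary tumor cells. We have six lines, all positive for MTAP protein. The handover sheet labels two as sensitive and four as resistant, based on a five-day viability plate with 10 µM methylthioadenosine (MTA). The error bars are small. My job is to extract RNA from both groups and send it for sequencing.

The whole comparison depends on those labels, and five days cannot support the resistant ones. An initially unaffected line can reach a nanomolar IC50 a week later, possibly after extra MTAP stops protecting it. I could end up sequencing fast responders against slow ones. I will mark the four as unresolved and postpone the extractions.

First I need at least 12 days of exposure. I will run a broad series upward from 1 nM at 0, 10 and 20 µM MTA, since doubling the supplement can shift potency by orders of magnitude. Cultures will get fresh medium and compounds every two days. Every fourth day I will count a sample and give the remainder more room. My IC50 is the dose at which yield, adjusted for removed cells, is half that with MTA alone.

The schedule has thin support, all from human prostate cells, so I must see whether the mouse values level off, continuing if they fall and repeating any that jump around. Only lines that never respond will enter my resistant group.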